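Why does adding more reagent so often fail? I've been reading about RNA staining in whole mouse embryos, where extra probe still misses weak early expression in the jaw. Fresh-frozen sections reveal it, possibly because the probe no longer has dense tissue to cross.

Then there is the chemical used to modify a cysteine on a transporter's inward face. Even in excess, it blocks binding only partly until enough detergent has opened the membrane. In both, getting in seems to matter more than dose.

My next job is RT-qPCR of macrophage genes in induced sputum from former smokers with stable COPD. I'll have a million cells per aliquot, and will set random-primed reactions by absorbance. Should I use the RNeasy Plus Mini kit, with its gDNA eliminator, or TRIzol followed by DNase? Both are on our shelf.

Either route assumes that the removal step can reach what it must remove, and enclosed material escapes however generous the treatment. My equivalent of the jaw or the membrane is the bacterial wall, which probably survives lysis. The difference is that I'd be missing a contaminant, so my RNA reading would err high and my reactions would be underloaded.

More DNase is a poor answer, as clearance can take six rounds and damages RNA. I'll choose the kit, but it too leaves bacterial DNA unless I break the bacteria first. The pairing is a practical finding that I couldn't have deduced: beads with TRIzol still leave repeated digestion necessary.

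So I'll vortex each aliquot in 350–600 µL RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin for a minute at 12,000 × g, and load the eliminator. I'll skip DNase and check clearance by universal bacterial PCR without reverse transcription.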